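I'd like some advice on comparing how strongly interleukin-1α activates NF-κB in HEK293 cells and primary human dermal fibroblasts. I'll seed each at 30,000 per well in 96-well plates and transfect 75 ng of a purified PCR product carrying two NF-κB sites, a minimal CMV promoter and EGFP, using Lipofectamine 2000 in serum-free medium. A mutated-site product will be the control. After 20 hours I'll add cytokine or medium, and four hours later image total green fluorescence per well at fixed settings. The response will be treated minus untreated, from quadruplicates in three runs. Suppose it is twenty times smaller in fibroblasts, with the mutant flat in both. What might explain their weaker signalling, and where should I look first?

Total green fluorescence reflects how many cells received the reporter, how well they express it, and how strongly NF-κB was activated. Lipofected reporters work well in HEK293 because these cells take up DNA readily, express it strongly and react little to it. Primary fibroblasts cannot be assumed to share those properties.

Delivery is the main concern. Dense primary fibroblasts divide slowly, limiting nuclear entry, and tolerate serum-free lipofection poorly, while linear DNA is vulnerable to exonucleases. A difference of roughly tenfold or more in expression is plausible, enough to explain most or all of the gap. Subtracting untreated wells removes background but leaves this multiplicative factor intact. The flat mutant supports site specificity, but would also be flat with poor delivery.

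Fibroblasts also have active cGAS–STING sensing, so transfected DNA may raise baseline NF-κB activity or suppress translation through interferon. This could shrink the increment further, although it is probably secondary to delivery.

The result therefore does not establish weaker signalling. Dermal fibroblasts normally respond strongly to interleukin-1α, and the likeliest explanation is that they contain less working reporter. Look first at a constitutive fluorescent cassette delivered as a similar PCR product, scoring surviving cells, percentage positive and brightness. Then compare responses per transfected cell using a co-delivered second colour, alongside fold induction. The most direct check is p65 nuclear translocation in untransfected cells about 30 minutes after a range of cytokine doses. Receptor or pathway differences are worth pursuing only if that response is also weak.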